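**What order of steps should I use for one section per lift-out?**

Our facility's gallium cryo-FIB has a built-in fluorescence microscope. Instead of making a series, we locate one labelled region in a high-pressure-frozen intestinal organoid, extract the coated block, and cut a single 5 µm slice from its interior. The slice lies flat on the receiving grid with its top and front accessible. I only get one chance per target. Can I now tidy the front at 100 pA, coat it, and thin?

**Best answer:** Add a short coating before you tidy anything. A slice from the interior has a bare top whether you cut one or twenty, because the block's platinum covered only the outside. Your polishing beam would enter through that surface and probably print its bumps into the face as grooves, even at 100 pA. Platinum laid over those grooves tends to have gaps, which start curtains.

With the slice firmly attached, face the grid squarely toward the injector and deposit organometallic platinum for roughly 20 seconds. Next, face it toward the ion beam and run a cleaning cross-section through the cap along the front edge, using 30 kV, 1 nA, and a depth of about 4 µm. If grooves remain, look at the cap first. Otherwise, tilt to about 10°, coat the face for roughly 60 seconds, and thin normally.

Experience differs among labs, and the support is only qualitative. Rehearse on an unlabelled region, adjust the times for your injector, and look for gap-free platinum by cryo-TEM.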